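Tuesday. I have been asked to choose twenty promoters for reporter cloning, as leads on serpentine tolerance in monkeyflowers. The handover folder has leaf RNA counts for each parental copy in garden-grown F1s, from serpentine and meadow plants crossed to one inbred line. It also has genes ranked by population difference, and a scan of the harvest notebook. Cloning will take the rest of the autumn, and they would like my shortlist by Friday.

I need that notebook first. Alleles can respond unequally as a morning passes, so harvest order could move more ratios than ancestry does, and I might clone promoters that merely track sunshine. I'll plot population against order. If they're intermixed, I'll rerank using a precision-weighted fit of log2(wild/tester) on population, block, team and a cubic of order within team. If one population was finished before the other began, adjustment can't reliably separate them. Then I'll report the ranking as confounded and request an interleaved harvest before we buy primers.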